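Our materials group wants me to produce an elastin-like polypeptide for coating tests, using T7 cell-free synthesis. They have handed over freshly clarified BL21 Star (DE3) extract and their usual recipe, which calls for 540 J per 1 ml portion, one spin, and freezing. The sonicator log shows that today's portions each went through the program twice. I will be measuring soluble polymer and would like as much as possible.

Two passes make 1,080 J/ml, so the recipe's ending no longer fits. Freezing straight away suits this strain at optimal energy, whereas doubling the dose costs activity that a run-off incubation can partly restore. I will therefore keep the extract at 37°C for sixty minutes, centrifuge it again (12,000 × g, 10 minutes, 4°C), and snap-freeze the supernatant. The evidence covers few proteins, and mine could behave differently. Freezing one portion now will let me see whether the extra hour really gives more soluble polymer.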